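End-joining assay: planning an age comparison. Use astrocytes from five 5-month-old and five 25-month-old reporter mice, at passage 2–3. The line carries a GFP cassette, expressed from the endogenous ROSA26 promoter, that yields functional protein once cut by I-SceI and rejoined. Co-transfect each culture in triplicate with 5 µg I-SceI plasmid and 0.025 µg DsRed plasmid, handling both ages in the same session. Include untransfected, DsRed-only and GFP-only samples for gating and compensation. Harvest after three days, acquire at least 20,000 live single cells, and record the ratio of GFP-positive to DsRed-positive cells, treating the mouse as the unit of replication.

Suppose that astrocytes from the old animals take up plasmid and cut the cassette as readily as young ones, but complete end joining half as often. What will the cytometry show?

GFP-positive cells reflect delivery, cutting and productive joining, while DsRed-positive cells reflect delivery. With the first two steps equal, halving completed joining should halve the ratio. A wrong answer despite clean controls would have to arise between repair and counting.

One candidate is reporter brightness. A GFP-only control sets compensation but does not show that a single repaired ROSA26 cassette clears the gate equally well at both ages. If old astrocytes were dimmer or more autofluorescent, repaired cells could be missed and the deficit exaggerated. Turning a twofold difference into a fourfold one would require losing half of the old positives. ROSA26 is broadly and stably active, and three days allows GFP to accumulate, so a loss that large is unlikely. It would also probably show as a GFP population pressed against the gate.

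A second candidate is unequal growth. Repaired cassettes are inherited, whereas the small DsRed plasmid dose is diluted by division. Faster-growing young cultures could therefore lose DsRed positives and gain an inflated ratio. However, DsRed protein is long-lived, both daughters inherit it, and astrocytes at matched early passage will divide only a few times at most after transfection. The similar effect of division on both marked populations should leave a modest bias, well short of twofold.

Finally, cells with unrepaired breaks might die and leave the live gate, shrinking the old DsRed denominator and hiding the defect. This would require a large share of all transfected cells to die from one damaged locus within three days, which is unlikely in astrocytes.

The cytometry should show similar DsRed-positive percentages, about half as many GFP-positive cells in the old cultures, and a GFP/DsRed ratio roughly half the young value. For illustration, a young ratio of 0.4 would become about 0.2, with scatter among mice.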